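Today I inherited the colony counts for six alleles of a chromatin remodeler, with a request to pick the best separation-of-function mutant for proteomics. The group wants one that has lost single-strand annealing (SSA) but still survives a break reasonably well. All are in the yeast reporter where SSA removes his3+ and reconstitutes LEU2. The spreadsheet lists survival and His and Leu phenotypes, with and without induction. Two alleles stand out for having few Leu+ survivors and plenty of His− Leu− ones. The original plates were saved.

I could sort by Leu+ frequency and take the lowest, but that ranks growth on a replica. A colony can have rebuilt LEU2 and still fail that test, perhaps through a lag or silencing. My two attractive alleles might complete SSA in almost every survivor, and we would be doing proteomics on the wrong defect. The choice therefore rests on what the double negatives contain.

First I will mark them unassigned and recover at least 10–20 per strain, wild type included, from the nonselective plates. I will amplify and sequence each junction next to parental and Leu+ controls. Whole LEU2 with the intervening segment deleted counts as SSA. I will write down end joining only where I can read its junction, and PCR failures will stay unresolved.

Each allele then gets its own f, the share of tested double negatives with the SSA product. I cannot borrow a value, since the evidence for this problem is small and some alleles may really use end joining. I will rank on (His− Leu+ + f × His− Leu−) / all colonies, after correcting for the uninduced counts. I need binomial intervals on f, and more sequences if they leave the leading candidates tied.

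Next I need to distinguish lost SSA from late SSA. I will sample an induction and run qPCR across the break site against an uncut locus, then across the rebuilt junction against each strain's 24-hour value. Those curves belong side by side, because an allele that slows cutting will make product late even after normalization. Meanwhile I can restreak confirmed SSA clones without leucine and wait longer. Recovery would point to a growth lag or reversible silencing.

My recommendation will have separate columns for survival, timing and junction type. An allele with reduced survival, late product and normal junctions gets described as delayed or inefficient SSA. If the sequences agree with the plates, the original ranking stands.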